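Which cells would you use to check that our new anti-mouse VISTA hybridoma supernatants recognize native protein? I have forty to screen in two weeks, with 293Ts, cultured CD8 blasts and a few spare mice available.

Use 293Ts transiently transfected with full-length mouse VISTA for a live-cell flow screen, then confirm hits on fresh mouse myeloid cells. Skip the CD8 blasts, because they can lose surface VISTA when cultured below roughly 3 million/mL and good antibodies could look negative.

- In the first week, transfect a 10 cm dish with about 10 µg of a VISTA plasmid carrying GFP, or cotransfect a little GFP plasmid. Lift with EDTA at 36 to 48 hours, since trypsin can damage epitopes, and mix equally with untransfected cells so each well has its own negative control.
- Stain 100,000 to 200,000 cells with 50 µL of neat supernatant for 30 minutes on ice. Wash twice, then add a viability dye and an APC or Alexa 647 secondary against the immunized species' IgG. Include a known anti-VISTA, such as MH5A or MIH63, an irrelevant supernatant and secondary alone. Real hits brighten with GFP and leave untransfected cells unstained.
- In the second week, test hits on peritoneal cells or bone marrow, where macrophages, monocytes and neutrophils carry plenty of endogenous VISTA and B cells provide a largely negative comparison. One or two mice should be enough.

Watch the Fc block in that last step. An anti-rat secondary will detect 2.4G2 and rat lineage antibodies, so for rat hybridomas, block with mouse serum, use a mouse-adsorbed secondary and add lineage markers last, after blocking with rat serum. For mouse hybridomas, the secondary will also stain B cell immunoglobulin, making directly labeled hits cleaner.

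If you can't get a plasmid within a few days, screen all forty directly on bone marrow and confirm specificity on transfectants later. Knockout cells are an even better specificity control if you can borrow some. Before discarding a negative, check that its supernatant contains IgG, and freeze and subclone positives promptly, because nonproducers can overgrow them.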